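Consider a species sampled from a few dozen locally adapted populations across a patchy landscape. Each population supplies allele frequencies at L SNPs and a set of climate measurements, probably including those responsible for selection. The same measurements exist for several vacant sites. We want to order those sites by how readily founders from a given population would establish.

Most people would first fit one latent factor mixed model containing every variable. Selection makes frequencies shift by approximately Bd across a standardized environmental difference d, so mean squared mismatch is dᵀBᵀBd/L, the geometric offset.

With n populations and predictor correlation matrix R, joint coefficient variance scales roughly as R⁻¹/n. Strong correlations and small n magnify errors, which the offset then squares. Single-variable fits avoid that inversion, at the price of recounting shared effects.

Therefore, fit variables individually, stack their coefficients into B, and favor low offsets. Only simulations back this trade, so check leave-one-population-out stability.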